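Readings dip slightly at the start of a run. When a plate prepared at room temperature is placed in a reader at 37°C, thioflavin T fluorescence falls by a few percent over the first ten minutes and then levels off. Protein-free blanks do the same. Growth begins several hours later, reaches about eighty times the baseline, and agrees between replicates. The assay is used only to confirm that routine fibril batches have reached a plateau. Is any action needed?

No action is needed. Thioflavin T fluoresces less as it warms, so a small dip is expected while the plate comes up to 37°C, and the matching blanks show that it is unrelated to the protein. It ends hours before growth begins and has no bearing on whether an eightyfold rise has reached a plateau. If a baseline value is wanted, take it from the flat stretch after the first 15 minutes.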